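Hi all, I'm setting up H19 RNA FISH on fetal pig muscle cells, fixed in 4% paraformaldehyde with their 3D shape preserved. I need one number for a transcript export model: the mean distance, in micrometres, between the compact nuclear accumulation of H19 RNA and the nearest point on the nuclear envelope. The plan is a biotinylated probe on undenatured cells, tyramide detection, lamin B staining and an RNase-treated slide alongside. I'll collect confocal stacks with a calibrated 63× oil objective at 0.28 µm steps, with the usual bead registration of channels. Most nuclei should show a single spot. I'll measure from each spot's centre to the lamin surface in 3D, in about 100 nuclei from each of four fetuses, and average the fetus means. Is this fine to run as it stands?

Let's start with whether the spot is what we think it is. Without denaturation, the probe should have little access to the gene itself. Tyramide can amplify endogenous biotin or peroxidase, but those signals would persist on the RNase slide, so we would catch them. A single spot also makes sense, because H19 is imprinted and we expect one active allele.

Could the detection move the spot? Tyramide spreads around the enzyme, which would matter if we measured size or distance from the edge. Roughly even spreading leaves the centre nearly where it was, and the centre is what we use. Steps of 0.28 µm are adequate for locating an amplified spot and a continuous lamina, and the beads handle the offset between channels. Averaging fetus means correctly treats the four animals as our replicates.

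That leaves the micrometres themselves, since we are taking a step of the focus drive to be the same step inside the cell. With an oil objective, that depends on the mounting medium, which you haven't named. Taking typical refractive indices of 1.52 for oil and 1.33 for buffer, an aqueous mount would stretch depths by about 14% or somewhat more, whereas a glycerol mount near 1.47 would stretch them by only a few percent. Both channels would stretch together, so registration would look perfect and all four fetuses would agree. If the nuclei are flattened, the nearest envelope will often be above or below the spot, and much of that error would enter our mean. This is only a risk, and your calibration may already cover it.

So yes, I'm fairly confident we can run this as designed. If the calibration did not include depth in your mountant, let's first image fluorescent spheres several micrometres across in that medium, compare their height with their width, and correct the z scale for any stretch before calculating distances.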